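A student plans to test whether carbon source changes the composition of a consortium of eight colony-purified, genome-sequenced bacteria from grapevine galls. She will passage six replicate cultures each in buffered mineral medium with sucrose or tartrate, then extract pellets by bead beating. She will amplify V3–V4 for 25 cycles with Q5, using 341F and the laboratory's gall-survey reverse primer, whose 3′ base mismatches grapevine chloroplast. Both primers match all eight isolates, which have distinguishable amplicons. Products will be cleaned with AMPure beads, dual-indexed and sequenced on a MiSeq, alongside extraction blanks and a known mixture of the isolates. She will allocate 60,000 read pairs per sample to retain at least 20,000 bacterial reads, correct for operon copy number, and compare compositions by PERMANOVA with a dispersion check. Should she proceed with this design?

The reverse primer deserves the first look, because it was designed for gall tissue and discriminates against chloroplast through a single terminal mismatch. That works only if the polymerase leaves the mismatch in place. Q5 has a proofreading exonuclease that can remove an unprotected 3′ base and then extend the primer, so in a plant extract chloroplast products could consume much of the sequencing run. Evidence for this loss of discrimination is mixed across laboratories.

Her samples, however, are colony-purified bacteria grown in mineral medium. They contain no grapevine DNA to exclude, and both primers match all eight genomes, so proofreading has no relevant mismatch to repair. Retaining 20,000 bacterial reads from 60,000 pairs is therefore a comfortable allowance. At that depth, a member making up one percent of the amplicons would contribute roughly 200 reads.

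Turning reads into composition also requires that the organisms be distinguishable and recovered reasonably consistently. Their amplicons differ, their genomes support copy number correction, and bead beating limits differences in lysis. The known mixture will reveal substantial bias in the steps it passes through, while chimeras should be easy to recognise against eight known references. Faster-growing cells can carry extra operon copies near the replication origin, so the corrected values will approximate cell proportions, but this is unlikely to manufacture a large compositional shift.

On the culture side, consuming tartrate tends to raise pH, while sucrose metabolism can lower it. The medium is buffered, and any remaining drift is a consequence of the carbon source she is testing. The same applies to cross-feeding or the loss of members unable to use tartrate. One substrate could also produce more variable communities, which her dispersion check will help distinguish from a shift in average composition.

She should proceed as designed. I am confident that the primer and polymerase pairing poses little risk in these plant-free cultures, and fairly confident that the remaining measurement biases will not mislead her about whether carbon source changes the consortium.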